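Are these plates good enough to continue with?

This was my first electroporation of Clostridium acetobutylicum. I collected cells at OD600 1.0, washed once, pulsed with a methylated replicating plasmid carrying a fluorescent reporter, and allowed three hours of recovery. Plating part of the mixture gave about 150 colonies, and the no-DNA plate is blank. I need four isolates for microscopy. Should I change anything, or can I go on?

You can go on with the colonies you have.

The preparation you used has modest efficiency, often in the low thousands per microgram. That becomes a problem when you must cover a large library, or when the vector cannot replicate and each colony depends on a rare integration. For those jobs, you would harvest at OD600 0.2–0.25 from about five times as much culture and wash twice. The gain can be very large, but experience across labs is mixed, so compare it with your current preparation using a control plasmid if you ever need it.

Here, you want four isolates carrying the same replicating construct, and you have about 150 candidates. There is no diversity to preserve, and a higher efficiency would not make any individual isolate better.

Pick six to eight well-separated colonies and restreak them anaerobically on selective medium. Confirm the plasmid by PCR, check the reporter signal and freeze stocks of four good ones. Maintain selection while growing them for imaging, and use the same protocol for your next single replicating construct.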